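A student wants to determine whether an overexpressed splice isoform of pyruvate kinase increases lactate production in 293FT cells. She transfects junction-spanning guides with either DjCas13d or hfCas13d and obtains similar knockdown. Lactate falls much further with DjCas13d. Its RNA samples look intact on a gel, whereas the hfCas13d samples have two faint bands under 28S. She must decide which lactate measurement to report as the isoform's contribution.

The usual approach is to trust the samples with intact rRNA, but across Cas13d orthologs this can favor the more destructive enzyme.

**1. Why might the larger lactate drop mislead her?**

DjCas13d can dysregulate hundreds of genes without breaking rRNA, so collateral cleavage could be depressing metabolism. The generally more selective hfCas13d sometimes produces ribosomal fragments, which are no grounds for discarding its data.

**2. Which measurement should decide?**

She should coexpress untargeted mCherry from identical backbones and transfect triplicates with targeting and non-targeting guides. At 48 hours, each enzyme's retention is its background-corrected targeting fluorescence divided by its background-corrected non-targeting fluorescence. Given similar knockdown, the enzyme nearest one provides the more credible lactate estimate. A two-way ANOVA interaction tests the difference, and a shared-tag blot of control wells reveals whether the worse enzyme needs titrating down.

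**3. What uncertainty remains?**

Even hfCas13d may reduce the reporter, and the assay has only limited validation, with overexpressed targets. If retention ties or the conclusion is crucial, she should run triplicate RNA-seq against each enzyme's own control.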